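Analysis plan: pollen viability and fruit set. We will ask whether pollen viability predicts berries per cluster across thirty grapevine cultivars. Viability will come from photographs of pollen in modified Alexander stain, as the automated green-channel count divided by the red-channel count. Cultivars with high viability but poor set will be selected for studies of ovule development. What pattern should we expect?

With one low size cutoff, some cultivars could falsely appear to combine good pollen with poor set. Small fuchsin-stained blobs, common in certain cultivars, register in green but not red, so any counted will raise viability and could distort the relationship. We will set the red minimum area to retain aborted grains and the green minimum just below the smallest viable grain. Within each cultivar, including its most blob-rich images, we will inspect what the increase removes and compare both settings with hand counts. Only verified scores will enter the regression, with manual counts substituted where blobs persist.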